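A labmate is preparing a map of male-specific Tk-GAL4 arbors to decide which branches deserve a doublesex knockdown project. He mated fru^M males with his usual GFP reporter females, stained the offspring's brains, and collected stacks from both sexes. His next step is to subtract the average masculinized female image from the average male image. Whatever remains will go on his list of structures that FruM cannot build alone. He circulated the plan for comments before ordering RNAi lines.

The subtraction needs different females. His are fru^M/+, in which these neurons are incompletely specified, so absent cells could leave a residual arbor unrelated to doublesex. Females with fru^M over the fru^4-40 deficiency match males in cell number and gross morphology. Both genotypes have one FruM-producing copy, and the reason they differ is unresolved. We recommend the following.

1. Build fru^4-40 into the reporter stock and cross it to fru^M. Transgenes on the third chromosome may need recombining with the deficiency. This change matters most.
2. Collect fru^M/fru^4-40 females, females without fru^M, and +/+, +/fru^4-40 and fru^M/fru^4-40 males, which reveal effects of the alleles themselves. Add fru^F/fru^4-40 males to test necessity. Keep fru^M/+ females separate, and use a pilot to gauge their deficit.
3. Check the stock for fru^FLP. This hypomorphic knock-in can stand in for neither a normal allele nor the deficiency. Use Otd-nls:FLPo if a recombinase is needed, and recognize the neurons by their projections and FruM staining.
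4. Count cells per hemibrain before averaging any images. Males should have about five or six, depending on the reporter. Record faint somata too, because a neuron can lose its label and still exist. Compare complete genotypes by ANOVA with Tukey's test.
5. Trace the neurons, register them to a standard brain, and compare the volumes of the main projections across those genotypes.
6. Choose targets from that comparison. A deficit in fru^M/+ females that disappears over the deficiency points to the allele combination and comes off the list. One that persists makes a doublesex contribution more plausible.

The RNAi order should wait, since few gross differences may remain. If he extends the map to other neurons, he must repeat the comparison, because the heterozygote deficit is established for only this class. Populations that need doublesex, such as P1, will not be masculinized even over the deficiency.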